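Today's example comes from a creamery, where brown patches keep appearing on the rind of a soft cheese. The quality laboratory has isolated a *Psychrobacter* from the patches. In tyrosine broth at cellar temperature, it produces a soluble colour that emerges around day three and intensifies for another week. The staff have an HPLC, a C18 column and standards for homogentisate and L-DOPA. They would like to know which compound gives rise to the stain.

Take your sample the moment the broth first looks brown, then remove the cells, acidify it and freeze it. You will be tempted to wait for a convincing colour, but colour lags behind the precursor. Homogentisate seems to oxidize quickly, and its products keep polymerizing after it has gone. Wait even half a day and you may miss most of it, then wrongly dismiss pyomelanin. We know this pattern mainly from one *Aeromonas* strain, so for a cheese organism, check it by sampling at least every 12 hours from before the expected onset until after it.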